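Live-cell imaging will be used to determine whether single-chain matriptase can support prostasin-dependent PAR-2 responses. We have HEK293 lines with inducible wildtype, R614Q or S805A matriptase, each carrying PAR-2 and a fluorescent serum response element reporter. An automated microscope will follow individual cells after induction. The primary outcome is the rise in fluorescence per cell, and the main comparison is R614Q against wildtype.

All lines will receive plasmids for full-length, membrane-anchored prostasin and a constant amount of HAI-1 before imaging. Active prostasin will be compared with S238A and empty vector, and responses will be normalized to matriptase-free cells transfected alike. We expect R614Q to approach wildtype only with active prostasin, and S805A to remain near baseline.

Bath application would simplify timing, but soluble prostasin can activate wildtype cultures while missing a competent zymogen. Since that observation comes from overexpression reporter assays, a bath-treated arm will check it here. Silence in that arm will never count as evidence that cleavage is required.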